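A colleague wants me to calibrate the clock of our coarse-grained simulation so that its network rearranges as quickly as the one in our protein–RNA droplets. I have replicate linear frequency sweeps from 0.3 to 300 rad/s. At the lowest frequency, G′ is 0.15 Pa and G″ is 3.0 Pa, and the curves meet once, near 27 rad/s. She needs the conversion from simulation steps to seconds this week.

The low-frequency values and the crossing imply different times. G′/(ωG″) is about 170 ms, whereas 1/ωx is about 37 ms, and a single Maxwell mode would make them agree. I suspect a fast conformational mode, which dominates the crossing once its viscosity tops roughly a quarter of the slow mode's. Calibrating to 37 ms would make every simulated duration severalfold too short. Even 170 ms is low, being a viscosity-weighted mean.

I need the slow time itself. I'll fit two modes to both curves simultaneously, using G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with common nonnegative parameters, log residuals and multiple starts. The fit should beat simpler models on an information criterion, give η₀ + η₁ near 10 Pa·s, and put the slower rate, 1/τ₁, inside our window.

Seconds per step then equals τ₁ divided by the simulated reconfiguration time in steps. I'll bootstrap the replicates for its uncertainty and tell her that assigning τ₁ to the network rests on theory.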